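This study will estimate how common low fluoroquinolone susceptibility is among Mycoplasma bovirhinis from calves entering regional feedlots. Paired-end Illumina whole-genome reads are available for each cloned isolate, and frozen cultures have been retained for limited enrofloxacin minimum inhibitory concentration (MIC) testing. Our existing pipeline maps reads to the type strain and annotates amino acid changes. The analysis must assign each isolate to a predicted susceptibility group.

Calls will come from de novo assemblies. Field isolates often carry parC′, a homolog whose protein is roughly three-quarters identical to ParC. Its reads may fail to map or be filtered out, leaving well-covered, wild-type parC even when ParC′ carries the relevant substitution.

We will search each assembly with ParC using tblastn and genetic code 4, retain divergent hits, and classify them as GyrA, ParC or ParC′. Reads will be remapped to all three genes together to verify residues and apparent absences. Isolates yielding neither ParC homolog will receive no call.

Using Escherichia coli numbering, we will assign low susceptibility to isolates with substitutions at both GyrA Ser83 and Ser80 of at least one ParC homolog. Higher susceptibility will require wild-type sequence in every ParC homolog present. Remaining genotypes will undergo MIC testing.

Because the role of parC′ is inferred from Japanese isolates and is functionally untested, MIC validation will include isolates whose Ser80 change is confined to ParC′ and isolates predicted susceptible. Groups will not be reported as clinical categories.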